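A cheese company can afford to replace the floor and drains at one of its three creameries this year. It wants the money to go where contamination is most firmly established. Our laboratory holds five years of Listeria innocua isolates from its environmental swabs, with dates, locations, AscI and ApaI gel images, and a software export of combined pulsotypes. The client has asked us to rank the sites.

1. Reconcile the export with the isolate register before ranking anything. Entire L. innocua clones can yield no ApaI pattern, so a combined analysis may omit a creamery's main resident and make the worst site look best.
2. Restore all confirmed isolates with good AscI lanes and group them on AscI (Dice, UPGMA, 1.5% tolerance), because these clones remain readable with that enzyme.
3. Redo failed ApaI digests once, using new plugs and a known ApaI-digestible control. The XbaI size marker cannot show that ApaI was active.
4. Enter "ApaI non-typeable" in the pulsotype if failure recurs while the control and that plug's AscI digest succeed. Further attempts waste time. Reserve "not tested" for digests never attempted.
5. Sequence representatives from different dates and sites, because a shared blank does not establish identity.
6. Rank creameries by types recurring for at least six months, marking single-enzyme calls. Explain any type that persists on AscI alone but is absent from your list, since one lost resident could reverse the ranking.
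7. Review incoming materials before recommending building work, because repeated introduction also causes recurrence and would survive a new floor.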